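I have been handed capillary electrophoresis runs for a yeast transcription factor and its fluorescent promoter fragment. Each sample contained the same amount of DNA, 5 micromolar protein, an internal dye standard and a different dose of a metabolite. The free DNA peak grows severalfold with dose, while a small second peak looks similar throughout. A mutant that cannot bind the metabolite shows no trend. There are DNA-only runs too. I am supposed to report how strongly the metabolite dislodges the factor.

The second peak is not shrinking. If it is the soluble complex, it cannot be supplying all that new free DNA. Precipitated protein and DNA could settle in the vial and never reach the detector, and a metabolite that prevented this would enlarge the free peak without dislodging anything from a specific site. The mutant gives me no reassurance, because either action needs an intact ligand pocket.

I will check specificity first, titrating the factor against the promoter and a similarly sized unrelated fragment. If both disappear without yielding defined complex peaks, I will suspect aggregation.

My main task is to balance the DNA. After correcting areas for migration time and injection, I will divide the free peak, complex peak and any broad signal or spikes by the DNA-only total. I also need to check that binding and metabolite do not alter the label's brightness. There is no well to image, so stranded material falls under missing = 1 − free − complex − other detected signal. Percentages of each run's own total would hide it. Free DNA gained from the complex suggests release, while DNA gained from the missing pool suggests solubilization.

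Next I will make up factor alone and factor plus DNA, with and without metabolite, and do likewise for the mutant. I will look for turbidity and pellets and compare signal before and after spinning, since my eyes could miss dilute aggregates.

For affinity, I will take cleared samples through full thermophoresis titrations with no metabolite, a saturating dose and a nonbinding analogue. If much material pellets, I cannot trust the concentrations and will reduce protein or change salt or detergent.

The number to report is Kd with metabolite divided by Kd without. I will call it weakening only if the change clearly outstrips replicate uncertainty and the analogue. Otherwise, regulation through other sites or partners in yeast remains possible, but these runs do not show release.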